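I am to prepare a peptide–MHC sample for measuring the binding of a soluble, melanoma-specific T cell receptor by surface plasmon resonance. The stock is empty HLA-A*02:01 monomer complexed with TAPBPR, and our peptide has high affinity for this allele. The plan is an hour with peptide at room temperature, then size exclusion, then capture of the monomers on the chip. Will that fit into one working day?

Seeing TAPBPR next to a one-hour incubation reminds me of mouse H-2Dd tetramers. With those, an hour leaves the chaperone attached despite exhaustive washing, even with a high-affinity peptide, and the reagent is weaker than one loaded overnight. If I were making those, I'd start the evening before and confirm on a gel that the band had gone. I'd also run that gel for human tetramers, whose timing isn't established.

What I have is HLA-A*02:01 as a monomer, and it stays a monomer throughout loading and purification. Given a high-affinity peptide, that complex releases TAPBPR within an hour at room temperature. My allele, format, peptide and temperature all match the case where the short incubation works, so there is no reason to borrow the mouse tetramer schedule.

I'll incubate for the hour, collect the loaded monomer from the sizing column as usual, and measure its concentration before capture. The receptor injections can follow with our normal reference surface. I'm booking the instrument for that afternoon.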